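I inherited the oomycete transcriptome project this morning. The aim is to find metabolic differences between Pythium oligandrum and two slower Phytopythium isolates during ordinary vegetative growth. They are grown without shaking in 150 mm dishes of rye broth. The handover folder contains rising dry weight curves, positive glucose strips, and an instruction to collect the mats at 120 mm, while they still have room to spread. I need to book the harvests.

That diameter means (120/150)² = 64% coverage, which worries me. Half the free amino acids can be gone by 20%, and mats keep gaining weight after the rest disappears. The strips only tell me about sugar. I could end up comparing responses to nitrogen shortage, and those differ between species.

I will let the spent broth decide the harvest. Using one batch poured 3 mm deep, I will sample each isolate from 10% to 80% coverage, filter, precipitate protein, and have amino acids and ammonium measured on the analyzer. Dividing by the values for saved uninoculated broth gives the fraction left.

I want about half or more remaining, so my first candidate is 67 mm, or 20% coverage. If tissue is short, I will pool mats.

Inocula vary, so I must also freeze and assay broth from every real dish. I am setting my acceptance window now at 40–70% remaining. That window is untested, so I will include some younger mats as a check. Before sequencing, I will confirm that residual concentrations match across isolates and record them for the report.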